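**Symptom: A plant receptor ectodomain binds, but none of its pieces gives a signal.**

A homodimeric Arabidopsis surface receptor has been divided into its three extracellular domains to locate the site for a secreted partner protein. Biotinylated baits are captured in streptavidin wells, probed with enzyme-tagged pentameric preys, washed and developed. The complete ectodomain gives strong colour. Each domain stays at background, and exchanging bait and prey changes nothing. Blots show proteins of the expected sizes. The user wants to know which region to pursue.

**Cause.** This pattern can arise even when one domain holds the main site. Dividing a receptor can disrupt its dimer, which a pentamer tag need not restore. Such a domain may still bind with roughly intact affinity by surface plasmon resonance (SPR), perhaps because fragments pair on the chip or because there are no washes. Neither explanation is established.

**Remedy.**

1. Take every domain to SPR, including all plate negatives, before making forced dimers or chimeras. This step matters most.
2. Capture about 150 response units of biotinylated tag-only reference on a streptavidin chip. Load each domain and the complete ectodomain to a target of reference capture × construct mass / reference mass.
3. Gel-filter the partner immediately before injection, using monomer if possible. Aggregates and multimers exaggerate affinity.
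4. Inject roughly 0.1 to 10 times the intact KD, at about 20 µl/min for equilibrium and 100 µl/min for kinetics.
5. Subtract the reference and fit plateaus to R = Rmax × C / (KD + C), where C is partner concentration. Compare KD and dissociation rate with the complete ectodomain in the same orientation.
6. Compare fitted Rmax with captured response × partner mass / fragment mass. A low ratio with a normal KD suggests that only some molecules are active. Retest negatives at higher density with a matched reference.
7. Confirm that duplicate injections superimpose after regeneration, and repeat with independent preparations.

**Reading the outcome.** Saturable, specific binding at near-intact affinity assigns the main site to that domain, without showing that dimerisation is dispensable. If nothing binds, examine folding and oligomeric state, then try adjacent pairs and forced dimers. Until SPR is done, record only "binding not detected in the plate assay".

**Caution.** Evidence for this false negative is limited to one receptor. Its frequency is unknown, and SPR may not always recover binding.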